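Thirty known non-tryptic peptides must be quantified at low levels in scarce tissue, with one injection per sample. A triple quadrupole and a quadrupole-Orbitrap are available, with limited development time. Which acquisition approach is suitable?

Use scheduled parallel reaction monitoring (PRM) on the quadrupole-Orbitrap. Non-tryptic peptides fragment unpredictably, and PRM records all fragments at high resolution, so you can choose clean ones after your only injection.

Reasonable starting conditions are:

- Run a 60 minute nanoLC gradient with 3 to 4 minute scheduling windows.
- Use an isolation width of 1 to 1.4 m/z, 60,000 or 70,000 resolution, and an AGC target near 2e5.
- Allow 120 to 250 ms maximum injection time, keeping eight to ten points per peak where windows overlap most.
- Add heavy standards before extraction if possible, remembering that they double the target list.

Spend your development time running synthetic peptides to establish retention times, the best charge states and collision energies, trying NCE 20, 25 and 30. Tune first any precursor whose charge exceeds its count of Arg, Lys and His, and extend its series down to about 10. Its spare proton makes the backbone break easily, so a short 3+ ion can do best in the mid-teens. Include b ions as well as y ions. Then rehearse with a dilution series in similar, expendable tissue, and run the heavy standards alone, since light contamination can mimic a low endogenous signal. Check retention times in matrix just before the real samples, because a missed window cannot be recovered.

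The triple quadrupole is better if you already have validated transitions or expect hundreds of samples, and it can be more sensitive in clean extracts. DIA is worthwhile only if you also need discovery data and can sacrifice some sensitivity.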